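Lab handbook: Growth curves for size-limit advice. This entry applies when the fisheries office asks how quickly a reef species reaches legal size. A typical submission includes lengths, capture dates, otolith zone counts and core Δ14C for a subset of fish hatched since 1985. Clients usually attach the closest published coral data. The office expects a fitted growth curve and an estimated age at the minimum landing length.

The usual shortcut is to accept counts whose cores follow the coral, but even a tight coral series may sit above local fish. Matching ages are then too young, and fish appear to reach legal size too soon.

1. Confirm the nursery habitat, because estuarine, deep or upwelled water can deplete cores. An unknown nursery makes the check inconclusive.
2. Analyse 25 to 30 archived adult edges or whole age-0 otoliths from several regional sites across three decades. Their dates are independent of zone counts.
3. Regress Δ14C on formation midpoint and compare slope and level with the coral. Never infer the offset's sign from location, since river corals can read high too. Each 2 to 3‰ of excess hides roughly a year.
4. Date cores as capture year − count + spawning fraction + half the sampled period, because they average early growth.
5. Find which age shift from −3 to +3 years minimises squared residuals from the otolith line. A positive shift signals underageing, so re-examine the sections.
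6. Fit growth to the supported ages, repeating for nearly tied shifts because these remain plausible.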